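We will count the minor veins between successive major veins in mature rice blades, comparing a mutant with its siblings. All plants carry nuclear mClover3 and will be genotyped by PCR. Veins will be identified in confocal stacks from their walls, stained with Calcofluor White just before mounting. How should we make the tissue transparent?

Comments. Swelling is the obvious worry, but it cannot change a count of veins.

Any clearing bath may remove poorly anchored material along with the pigment, making it seem never to have been there. Gel filtration likewise pulls apart protein partners whose attraction is screened by salt. In rice blades, mClover3 fades in ClearSee unless scraped and fixed for three hours, although 1.5 hours preserves tdTomato.

That misleads only if the answer depends on the reporter. Ours comes from walls and PCR, so dark nuclei cost nothing. Use the ordinary preparation.

1. Fix 5 mm segments for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times initially and then every 15 minutes.
2. Wash twice in phosphate-buffered saline.
3. Clear in ClearSee for up to four weeks, renewing it every one to three days.
4. Stain, rinse and count.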